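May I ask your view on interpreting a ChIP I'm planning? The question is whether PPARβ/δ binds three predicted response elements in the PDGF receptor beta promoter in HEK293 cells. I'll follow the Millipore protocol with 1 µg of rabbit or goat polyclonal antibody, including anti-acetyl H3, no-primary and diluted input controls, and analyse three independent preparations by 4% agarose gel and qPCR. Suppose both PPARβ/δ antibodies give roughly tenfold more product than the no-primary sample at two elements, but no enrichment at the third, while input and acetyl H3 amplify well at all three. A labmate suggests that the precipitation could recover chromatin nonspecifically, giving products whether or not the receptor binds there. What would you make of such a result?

ChIP recovers crosslinked fragments carrying the target protein, along with some chromatin that sticks to the beads or antibody. So a band alone means little, and what counts is the enrichment by qPCR and where it occurs.

Let me think through your labmate's suggestion. The no-primary sample measures sticking to the beads, and you are tenfold above that. It doesn't measure sticking to immunoglobulin, but that kind of background should bring down the third element too, since all three are measured in the same precipitate. Yet the third shows no enrichment. Could that region just be poorly recovered or hard to amplify? The input says the PCR works, and acetyl H3 says that its chromatin is present and can be precipitated. That makes it a good internal negative control, from the very same promoter.

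For nonspecific recovery to explain this, then, a rabbit antibody and a goat antibody would both have to favour the same two regions and spare the third, across three preparations. That seems very unlikely to me.

I'd take the result as good evidence that PPARβ/δ occupies the regions containing those two elements in HEK293 cells, with no detectable binding at the third under your conditions. The resolution is that of your sheared fragments, usually a few hundred base pairs. Plot the qPCR as percent input with all three sites side by side, so that readers can see the selectivity.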